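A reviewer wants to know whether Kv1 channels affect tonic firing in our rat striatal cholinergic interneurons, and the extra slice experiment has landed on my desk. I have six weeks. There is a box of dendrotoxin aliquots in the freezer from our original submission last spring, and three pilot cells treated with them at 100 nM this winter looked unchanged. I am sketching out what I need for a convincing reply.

The easy reply would be a dozen more unchanged cells, but inactive toxin would give me exactly that. These tubes are months old, and proper freezing does not guarantee potency.

I will order a new vial, note the day I dissolve it, and book all recordings within the following four weeks. That window has no decay curve behind it, so I will also run large deep cerebellar nuclear neurons alongside, using the same batch and perfusion lines. Their threshold should drop.

Even there I can expect only about 1.5 to 4 mV, so my measurements must be careful. I will silence fast synaptic input, record the natural firing rate, and then adjust steady current until the voltage between spikes matches control. Otherwise, depolarization could inactivate enough sodium channels to erase the shift. Each threshold will come from at least 50 spikes, aligned at the peak and averaged, using a 10 V/s criterion.

I can tell the reviewer that the somatic contribution is small only if the cerebellar cells respond and my interneuron confidence intervals exclude meaningful effects.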